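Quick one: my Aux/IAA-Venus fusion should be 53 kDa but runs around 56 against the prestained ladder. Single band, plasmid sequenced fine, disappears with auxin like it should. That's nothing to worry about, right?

Right, that's nothing to worry about. A 3 kDa difference is within normal SDS-PAGE error, especially against a prestained ladder, whose apparent sizes shift with the gel and buffer. A single band, the correct sequence and loss with auxin are good evidence that it's your fusion. Note it as running at about 56 kDa (predicted 53) and carry on.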